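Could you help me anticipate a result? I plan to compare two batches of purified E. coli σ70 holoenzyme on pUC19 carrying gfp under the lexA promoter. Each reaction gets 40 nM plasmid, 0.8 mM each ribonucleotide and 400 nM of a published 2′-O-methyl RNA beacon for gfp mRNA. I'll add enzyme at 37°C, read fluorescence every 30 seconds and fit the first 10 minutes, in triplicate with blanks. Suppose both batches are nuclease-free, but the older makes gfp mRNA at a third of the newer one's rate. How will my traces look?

Both batches see the same template and beacon, so the fluorescence per detected transcript should cancel in their ratio. That cancellation would fail if something besides gfp mRNA opened the beacon, since pUC19 also yields bla and origin transcripts. However, opening the stem requires substantial complementarity, which these RNAs are unlikely to offer. Polymerase can act on DNA beacons, but the 2′-O-methyl backbone largely prevents this. Such background would have to be a sizeable fraction of the older batch's signal to matter, which is unlikely.

Beacon depletion would not cancel either, because the faster reaction would flatten first. Exhausting 400 nM beacon takes ten captured transcripts per plasmid. Initiation, elongation and hybridization all take time, so this is unlikely within ten minutes at modest enzyme concentrations, and it would show as obvious curvature.

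Both traces should therefore start near the blank, lag for roughly a minute or a few while polymerase reaches the target and the beacon binds, and then rise approximately linearly. No LexA is present to repress the promoter. The older batch's blank-subtracted slope should be about one third of the newer one's, best fitted after the lag and before any flattening.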